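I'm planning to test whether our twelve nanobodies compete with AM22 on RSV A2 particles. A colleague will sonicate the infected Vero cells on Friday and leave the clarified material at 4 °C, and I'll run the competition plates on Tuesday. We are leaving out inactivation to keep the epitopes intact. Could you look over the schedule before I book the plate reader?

Prefusion F, which AM22 requires, refolds irreversibly even on untreated, chilled virions. Sonication can leave little, and by Tuesday expect almost none.

Instead, scrape and clarify cold around 60 hours after infection, without sonicating, and run your plates that day. Refine the timing using the ratio of AM22-derived to motavizumab-derived concentrations, calibrated against stabilized prefusion protein.

If you must wait, fix immediately for 12–24 hours at room temperature. Test formaldehyde concentrations around 0.05%, since the window may vary, and choose the middle of those preserving both the ratio and total F.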